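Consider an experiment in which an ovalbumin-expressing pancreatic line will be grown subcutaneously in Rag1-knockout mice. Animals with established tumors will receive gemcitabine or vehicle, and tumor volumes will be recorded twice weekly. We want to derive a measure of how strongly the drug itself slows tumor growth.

Volume changes through cell division and cell loss. During roughly exponential growth, ln V(t) = ln V(0) + (g − k − d)t, where g is net growth without T cells or drug, k is killing by T cells, and d is the drug effect.

In immunocompetent hosts, k can stop an antigenic graft from establishing. One anti-CD8 injection at implantation overcomes this for at least one such line, and CD8 cells reappear by about week three. Their number does not fix k, though: transient immune blockade at implantation costs some models their cures from radiation plus anti-CTLA4. Although that outcome is only a possibility three weeks after anti-CD8, it is why immunotherapy studies using depletion need treated, undepleted controls and a CD103 stain on tumor-specific CD8 cells.

Rag1 knockouts have no mature T cells. Thus k is zero throughout in both arms, and there is no CD8 response to remove or await. The vehicle slope is g, and the gemcitabine slope is g − d.

Implant without antibody, randomize by size, fit each mouse's log-volume slope, and estimate d as the mean vehicle slope minus the mean treated slope.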